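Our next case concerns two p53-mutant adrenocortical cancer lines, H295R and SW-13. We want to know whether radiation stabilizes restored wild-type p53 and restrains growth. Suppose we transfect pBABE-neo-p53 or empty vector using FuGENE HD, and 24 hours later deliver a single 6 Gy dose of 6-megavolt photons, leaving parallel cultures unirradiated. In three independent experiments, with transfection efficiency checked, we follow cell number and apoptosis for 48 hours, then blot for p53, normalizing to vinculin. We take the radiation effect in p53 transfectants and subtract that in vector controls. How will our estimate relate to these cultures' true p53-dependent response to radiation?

Let's draw four boxes for each line: vector and p53, each with and without radiation. The vector pair gives us what 6 Gy does to transfected cells carrying only their own mutant p53. The p53 pair gives us that effect plus whatever the restored protein adds. Subtracting removes the shared radiation damage, and each unirradiated partner accounts for transfection stress and for p53 slowing growth by itself. For cell number, we should subtract log ratios, so that different baseline growth doesn't masquerade as an interaction.

Could the plasmid be gone before it matters? We irradiate 24 hours after transfection and finish at 72 hours, within the usual window for transient expression. The pBABE viral promoter works without packaging, and p53 stabilization begins within hours of damage. Expression would have to collapse unusually early for us to miss the resulting arrest or early apoptosis.

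Next, only some cells take up DNA. If, for illustration, 40% do, the culture's response will be roughly 40% of that in a fully transfected population. That would matter if we claimed an effect per expressing cell, but we are asking about these cultures, and we have checked efficiency. We need that figure mainly when comparing the two lines.

Finally, could endogenous mutant p53 interfere? It may blunt the wild-type protein through mixed tetramers, but any such blunting is part of the real response in this background. It can also contribute to the blot, which is why we compare vinculin-normalized changes against the vector lanes.

So we should expect our estimate to match, within experimental error, these cultures' response to radiation attributable to restored p53 over those 48 hours. If radiation stabilizes the protein and it restrains growth, we will see an extra rise in p53 and a larger proportional fall in cell number in the p53 transfectants, with the apoptosis readout showing whether death contributes.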